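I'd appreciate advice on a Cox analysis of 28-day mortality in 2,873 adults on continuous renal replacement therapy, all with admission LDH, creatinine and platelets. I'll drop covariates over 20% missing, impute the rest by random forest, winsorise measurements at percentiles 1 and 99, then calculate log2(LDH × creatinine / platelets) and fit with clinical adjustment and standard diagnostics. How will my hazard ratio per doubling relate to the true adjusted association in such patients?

The first consideration is whether winsorising changes the slope. Capping affects about 2% of values for each component, so at most about 6% of patients have an altered score, usually only modestly once logarithms are taken. If the log hazard remains linear into the extremes, pulling those values inward slightly steepens the estimate. If the extremes are errors, capping reduces attenuation. A material distortion would require much of the association to reside in those few patients, which is unlikely when EASIX varies over several doublings across the cohort. Refitting with uncapped values would show the size of the shift.

Imputation touches only the adjustment covariates, since all three EASIX components are observed. Imperfectly imputed values can leave some confounding, and a single random forest imputation understates uncertainty somewhat. However, each retained covariate is at least 80% observed, so most of its adjusting power remains, and there is little scope to manufacture an association.

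Dropping a heavily missing covariate matters if it strongly predicts both EASIX and death beyond the variables retained. Lactate could be such a variable, but the remaining clinical measures of severity should capture much of the same information. The excluded list is worth checking for that reason.

The hazard ratio per doubling should therefore lie close to the true association adjusted for the included covariates, in the same direction and of similar size. As a rough illustration, a true value of 1.15 might shift by 0.01 or 0.02 through this processing, comparable to sampling error. The plan is reasonable as it stands.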